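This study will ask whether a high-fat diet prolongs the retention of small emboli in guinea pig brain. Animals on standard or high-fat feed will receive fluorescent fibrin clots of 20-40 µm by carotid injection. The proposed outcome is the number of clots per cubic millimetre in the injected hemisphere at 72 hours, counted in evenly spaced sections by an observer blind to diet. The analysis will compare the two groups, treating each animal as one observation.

The endpoint will be fixed after a timing pilot. Similar clots can become undetectable in rat brain within a day despite successful delivery, and whether guinea pigs behave likewise needs checking. Zero counts in both groups would say nothing about diet.

All suspensions will include the fewest contrasting polystyrene beads that can be found reliably. Animals with far fewer beads than expected will be excluded before unblinding. A low clot count alone will not be grounds for exclusion.

A few animals on each diet will be examined at 1 and 24 hours. Missing beads will prompt correction of the injection. Beads without clots at one hour will prompt a label check and earlier collection. If clots disappear between these times, sections will be stained for fibrin to look for label loss, and an early endpoint will be tried first. If they persist, the pilot will be extended to 72 hours.

Counts will be reported as detectable clots, without assigning a route of removal. The diet comparison will use the latest piloted time at which clots remain countable, or a time within the first hour if no pilot is possible.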